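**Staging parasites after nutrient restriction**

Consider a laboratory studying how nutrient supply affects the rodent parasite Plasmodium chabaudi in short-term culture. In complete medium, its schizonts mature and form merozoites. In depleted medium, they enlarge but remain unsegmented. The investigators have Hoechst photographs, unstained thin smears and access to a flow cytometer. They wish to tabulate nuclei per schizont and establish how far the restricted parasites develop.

Plasmodium chromosomes separate within an intact nuclear envelope, so one nucleus can contain several DNA foci. In unsegmented schizonts, equating foci with nuclei can conceal failure of the last division.

Two counts are therefore required. Nuclear bodies are counted on Giemsa smears taken every two hours until after controls mature, with merozoites noted separately. Foci are counted in a matched late sample stained with Hoechst 33342 for ten minutes at 37°C. Flow cytometry supplies schizont DNA content.

Both counts use identical bins, with the highest set from mature P. chabaudi controls so that it generally requires the final division. The stains should agree in segmented controls, and conditions are compared within each stain.

Abundant foci with few Giemsa nuclei and normal DNA suggest segregation without final division. Two low counts suggest incomplete replication if DNA is low, or impaired segregation if it is normal. Entirely normal values implicate segmentation.

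The approach is little tested, and Giemsa may merge crowded nuclei. Both counts should be reported, and firm conclusions require envelope imaging.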